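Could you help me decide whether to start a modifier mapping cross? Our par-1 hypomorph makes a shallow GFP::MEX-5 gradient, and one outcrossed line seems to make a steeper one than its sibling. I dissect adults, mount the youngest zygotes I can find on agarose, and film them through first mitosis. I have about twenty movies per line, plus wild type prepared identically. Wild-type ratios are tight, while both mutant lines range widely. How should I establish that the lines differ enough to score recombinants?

Remeasure both lines before crossing, using only embryos that polarized inside the mother. Even a gentle agarose mount compresses a zygote, and your youngest ones were squeezed while establishing polarity. Wild type generally tolerates this, but weakly polarizing mutants can respond variably. Identical mounting therefore does not cancel the problem, and your apparent modifier could reflect how young each batch was.

1. Have the microscope and a 2% agarose pad ready. Dissect in M9, mount immediately, and note when the coverslip lands.
2. Stage at once in transmitted light and record the delay. Keep a zygote only if its maternal pronucleus is already migrating toward the paternal one, or it is older but has not passed your measurement stage. Seeing two pronuclei is insufficient, because they appear while polarity is still being established.
3. Discard younger and doubtful embryos. Never let them mature on the slide. If none qualifies, cut more worms.
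4. Make these decisions for both lines and wild type before viewing fluorescence.
5. Image the midplane at nuclear envelope breakdown, and at pronuclear meeting when possible. Analyze these stages separately, since weak gradients can fade in mitosis.
6. Average a wide stripe along the long axis and scale position to embryo length. Calculate (A − B)/(P − B), where A and P are means in fixed anterior and posterior windows and B is background from untagged embryos. Include par-1 RNAi as a flat reference, expected near one.
7. Plot ratio against stage at mounting. If the earliest accepted mutants are shifted or more scattered, move the cutoff later for every strain and confirm with fresh embryos.

This precaution rests on practical experience with one par-1 allele, and the effect's size and direction are unknown. You can test your allele by comparing the mean and spread of early and late mounts measured at the same stage. Start mapping if the lines still differ reproducibly among late mounts, and score recombinants the same way.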